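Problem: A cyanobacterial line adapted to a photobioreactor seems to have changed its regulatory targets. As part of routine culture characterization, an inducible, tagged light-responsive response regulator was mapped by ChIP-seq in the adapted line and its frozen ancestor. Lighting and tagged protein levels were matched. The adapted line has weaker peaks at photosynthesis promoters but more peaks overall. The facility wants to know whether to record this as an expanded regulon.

Explanation: Extra peaks do not establish expansion. Some regulators shift away from promoters and toward other sites when less phosphorylated, while others simply stop binding. Phosphorylation can vary about fivefold between identically grown strains, leaving gaps in either list.

Action: Map both lines again at two induction levels, one just giving clean peaks and another about fourfold higher. Use replicates, include untagged and uninduced samples, and confirm increased protein. For every line and dose, resolve chilled, unboiled lysate on a Phos-tag gel with a heated control. The phosphorylated fraction is shifted/(shifted + unshifted).

Hold peak thresholds constant and accept a site as common if both lines show it at either dose. Tabulate each site's enrichment by dose beside those fractions, listing promoters and other regions separately. Opposite movements in the two groups can reflect phosphorylation.

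Verification: Results across laboratories are inconsistent, and may not extend to cyanobacteria. Whether induction uncovers sites favored by low phosphorylation in the more phosphorylated line is untested. Disable that line's kinase, if viable, and check whether the disputed peaks appear.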